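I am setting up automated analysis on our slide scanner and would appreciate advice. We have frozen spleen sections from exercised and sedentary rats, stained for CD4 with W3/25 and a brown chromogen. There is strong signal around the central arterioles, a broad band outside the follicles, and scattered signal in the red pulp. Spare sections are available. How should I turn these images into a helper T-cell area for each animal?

The usual first move is to threshold the brown signal and call its area T cells. Here that would include the marginal zone, your broad band, where the B cells themselves stain. Most rat marginal zone B cells bear CD4, unlike those of mice. Nearly half are about as bright as T cells, so raising the threshold will not separate them.

Train the software to outline compartments first. Assign periarteriolar signal mainly to T cells, marginal zone signal mainly to B cells, and red pulp signal mainly to macrophages and monocytes. Follicles should be largely clear.

Then stain spare sections by immunofluorescence for CD4, CD3 and IgM. Report the area positive for both CD4 and CD3, divided by total tissue area. Check that CD4 outlines IgM-positive cells in the band, because this pattern has not been established across all ages and strains.

If you later isolate B cells from these animals, avoid anti-CD4 depletion. It would be expected to strip out much of that band's population while leaving follicular cells.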